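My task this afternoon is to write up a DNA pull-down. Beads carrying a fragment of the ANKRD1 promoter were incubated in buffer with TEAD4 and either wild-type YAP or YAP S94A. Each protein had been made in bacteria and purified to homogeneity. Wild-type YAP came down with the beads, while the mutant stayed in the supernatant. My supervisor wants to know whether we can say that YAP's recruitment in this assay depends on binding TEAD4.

A point mutation can disturb every interaction that uses the altered surface, so its meaning depends on which partners are available. In cells, that makes S94A ambiguous. It weakens association with SRF as well as TEAD, and a lost response such as IL6 induction could belong to either. For that kind of result, I would deplete TEAD while keeping YAP wild type.

These tubes, however, contain just DNA, purified TEAD4 and purified YAP. There is no SRF and no cell extract to supply another partner. YAP has no DNA-binding domain of its own, so TEAD4 is the only protein that can bridge it to the promoter. The ordinary reading of the mutant holds, and there is no call for a knockdown.

I'll check the usual things: equal YAP inputs, soluble mutant protein, similar TEAD4 recovery and low background on bare beads. Then I'll normalize bound YAP to bound TEAD4 and compare mutant with wild type. I'll write that recruitment of YAP to this fragment in vitro depends on its interaction with TEAD4.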